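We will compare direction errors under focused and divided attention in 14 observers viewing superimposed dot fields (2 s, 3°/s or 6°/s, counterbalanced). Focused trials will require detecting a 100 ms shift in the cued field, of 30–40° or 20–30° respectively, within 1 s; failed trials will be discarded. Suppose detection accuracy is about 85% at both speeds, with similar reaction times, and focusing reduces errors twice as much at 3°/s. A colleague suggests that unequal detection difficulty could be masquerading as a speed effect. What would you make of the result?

Your colleague's mechanism is reasonable, since a harder detection task could draw more attention to the cued field and produce a larger benefit. But the larger shifts at 3°/s should compensate for poorer direction sensitivity there, and your data suggest that they did. Accuracy of 85% is far enough below ceiling to reveal a difficulty difference, and similar reaction times argue against a speed-accuracy trade-off. Matched performance cannot prove identical effort, but a hidden difference large enough to double the benefit while leaving both measures unchanged is unlikely.

Discarding failed trials could flatter the focused condition by removing lapses that remain in the divided condition. However, you lose about 15% at each speed, so this should mainly affect the overall benefit. To explain the interaction, the excluded trials would have to be much worse at one speed, and nothing here suggests that.

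I would also look at the scale of the effect. If divided-attention errors are twice as large at 3°/s, the same proportional improvement would give twice the reduction in degrees. That would affect the explanation, though the larger absolute benefit would still be real.

I would take the result as evidence that focusing reduces direction errors more at the slower speed, with unequal detection difficulty an unlikely explanation. Report the matched accuracy and reaction times in answer to your colleague, and give the benefit both in degrees and relative to divided-attention error.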